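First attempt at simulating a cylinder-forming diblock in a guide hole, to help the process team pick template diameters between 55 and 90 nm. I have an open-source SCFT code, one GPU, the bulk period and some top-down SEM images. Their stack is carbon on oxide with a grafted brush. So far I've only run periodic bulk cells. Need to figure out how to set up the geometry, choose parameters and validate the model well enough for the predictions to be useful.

Start with a masked cylindrical hole at the measured depth, with separate wall and floor affinities and a neutral top. Represent the brush as a surface field, subtracting its thickness from the radius. Request wetting tests on both brushed materials. With PS-b-PMMA, one styrene-rich brush can leave carbon PS-wetting but oxide PMMA-wetting, favoring a floor PMMA layer with a thick PS plug above it.

Use the real block fraction and literature χ at the anneal temperature, then set the length scale by matching your bulk period. Keep grid spacing near 0.5 to 1 nm.

Sweep 55 to 90 nm in 5 nm steps in 2D, then run promising diameters in 3D. Seed through, plugged and ring morphologies and compare free energies, since SCFT gets trapped.

Fit wall affinity to SEM pore sizes at two diameters and predict the rest. Top-down images miss buried plugs, so request a cross section or etch test to constrain floor affinity. Recommend a window that survives varying affinities and fill.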